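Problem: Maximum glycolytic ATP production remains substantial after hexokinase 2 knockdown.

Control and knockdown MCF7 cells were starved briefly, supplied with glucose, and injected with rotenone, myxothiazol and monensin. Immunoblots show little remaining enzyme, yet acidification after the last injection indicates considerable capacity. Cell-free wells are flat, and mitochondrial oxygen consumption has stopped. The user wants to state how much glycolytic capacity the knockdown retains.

Possible cause: Some of the remaining acid may not represent glycolysis. Under these drugs, even sugar-free cells can read at roughly a sixth of the normal glucose value. Blanks miss this signal because they lack cells, and the CO₂ correction is already zero.

Action: Repeat the run with glutamine-only and pyruvate-only wells for both control and knockdown cells, matching starvation, injections and timing. Read them after monensin, since an earlier zero proves nothing. For every condition, divide blank-corrected acidification by that medium's buffering power and by protein, counting one ATP per proton.

Report the glucose value G, each sugar-free apparent capacity B, and B/G. Within each independent experiment, calculate the fraction retained using G and then G − B. Trust conclusions that hold both ways.

Limits: The signal's source is unknown, and its expected size rests on one cell line and protocol. Subtraction is only a sensitivity estimate. To check it, compare lactate and proton release over the same interval in glucose and glutamine wells. Excess acid of about B with glucose supports subtracting.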